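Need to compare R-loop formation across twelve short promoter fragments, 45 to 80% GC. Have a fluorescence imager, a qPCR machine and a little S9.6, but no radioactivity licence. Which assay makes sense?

I would use in vitro transcription followed by a fluorescent native gel shift, with and without RNase H. It gives the fraction of template in R-loops directly, needs no antibody and avoids qPCR bias across your GC range.

Put each fragment behind the same T7 promoter in its natural orientation, keeping lengths similar, and amplify with common primers, one carrying Cy5. The GC-rich ones may need 1 M betaine or 5% DMSO. Transcribe about 20 nM purified template with 0.5 mM of each NTP for 30 minutes at 37 °C, keeping salt identical throughout, for example 40 mM KCl. Stop with EDTA, desalt into RNase H buffer and split. Give one half 5 U of RNase H for 30 minutes at 37 °C and mock-treat the other, then treat both with proteinase K.

Run a cool 5% native polyacrylamide gel, or 1.5 to 2% agarose above roughly 500 bp, using a loading buffer without blue dyes, which can fluoresce in the Cy5 channel. Score the R-loop bands as a fraction of the undigested lane, using RNase H to help identify them, across three independent reactions. Include untranscribed DNA, a known R-loop former such as mouse Airn, and its reverse orientation. Check RNA yields too, so that poor transcription isn't mistaken for poor R-loop formation.

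Pilot your lowest and highest GC fragments first. R-loops with a stable G-quadruplex in the displaced strand can partly resist RNase H, so counting only the signal lost could underrate your G-rich promoters. This varies with template and enzyme, so run a digestion time course and report any resistant shift separately. If it persists, compare lithium with potassium to test for quadruplexes. Count it as R-loop only if it vanishes when ITP plus GMP replaces GTP, weakening the hybrid, and runs above a quadruplex-only marker (DNA cooled slowly from 95 °C in 100 mM KCl and 40% PEG-200).

If the linear fragments barely shift, use supercoiled plasmids, which favour R-loops, and stain the agarose gel after running. Save your S9.6 for supershifting a few key bands. DRIP-qPCR is the better choice if you need to know what happens at the endogenous promoters in cells, and one immunoprecipitation can serve all twelve loci, but it takes several micrograms of antibody per sample and an RNase H control.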